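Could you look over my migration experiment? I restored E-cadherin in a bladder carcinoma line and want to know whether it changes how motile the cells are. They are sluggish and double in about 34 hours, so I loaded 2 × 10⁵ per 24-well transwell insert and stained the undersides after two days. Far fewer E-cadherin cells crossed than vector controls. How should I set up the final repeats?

Repeat it with a tenth as many cells and an earlier stop. At 15 µm across, 2 × 10⁵ cells cover the whole 0.33 cm² membrane. Your E-cadherin cells may hold each other on top, which could exaggerate a decrease or even disguise an increase in motility.

1. Seed both lines at 2 × 10⁴ per insert, keeping 2 × 10⁵ as a parallel condition.
2. Pilot both at 4, 8 and 16 hours, and examine the upper surfaces before swabbing.
3. Take the earliest countable time at which both sparse cultures are still mostly single cells.
4. If few cross, count entire membranes and add inserts before adding cells or hours.
5. Divide E-cadherin counts by vector counts at each density, comparing matched times.

Similar ratios make crowding an unlikely explanation. If they differ, report both and use the sparse ratio for individual motility.

Evidence for outright reversal is limited, so check whether your lines differ in stickiness. Shake single cells in a nonadhesive dish at about 80 rpm for 15 minutes, then count clusters exceeding ten cells.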